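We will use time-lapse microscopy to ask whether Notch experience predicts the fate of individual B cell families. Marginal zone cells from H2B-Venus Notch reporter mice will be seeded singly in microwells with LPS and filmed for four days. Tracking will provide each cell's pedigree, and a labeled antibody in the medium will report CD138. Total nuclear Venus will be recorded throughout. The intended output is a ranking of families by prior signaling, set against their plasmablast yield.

Families will be classified by founder brightness in the first frame. We will not reconstruct signaling from final intensity, even with exact pedigrees, because B cells further into plasma cell differentiation are more often Venus-low after the same number of divisions.

Founders will be detected in brightfield so that dim cells are retained. About half of marginal zone cells are expected to be dim despite high Hes1, and these appear the more primed to differentiate. If the distribution is bimodal, we will split it at the valley. Hes1 and Dtx1 will be measured in matching sorted fractions before either is described as weakly signaled, recognizing that neither gene responds only to Notch.

Within each founder class and generation, we will compare Venus-low fractions across CD138 bins. Each cell's background-subtracted intensity, corrected for photobleaching, will then be divided by F0/2^n, where F0 is its founder's value and n its division count. Ratios below one suggest extra loss, and ratios above one suggest new synthesis. Generations predicted to fall to background will be excluded.

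Existing evidence is correlative and from one line, so accelerated loss will be treated as a hypothesis.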